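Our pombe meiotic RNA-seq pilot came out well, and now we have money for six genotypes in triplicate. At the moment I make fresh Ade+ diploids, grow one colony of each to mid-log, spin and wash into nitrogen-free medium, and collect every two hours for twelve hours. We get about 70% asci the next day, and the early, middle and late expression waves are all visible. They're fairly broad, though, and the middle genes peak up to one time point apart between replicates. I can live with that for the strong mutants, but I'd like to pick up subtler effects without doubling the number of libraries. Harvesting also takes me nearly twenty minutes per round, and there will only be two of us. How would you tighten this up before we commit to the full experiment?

I'd keep nitrogen starvation, sample more often than you sequence, and align cultures by meiotic stage. A two-hour shift between replicates will hide subtle effects more than broad waves will.

Before committing, consider rebuilding the diploids. Ade+ selection doesn't stabilise mat1, so cells that express only one mating type or mate may be diluting your signal. Use nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 parents, with a different antibiotic marker linked to each allele, and select for both. This gives a more uniform population but doesn't guarantee tight synchrony, so try wild type first.

Freeze verified diploids and standardise the precultures, keeping them in log phase overnight and shifting at the same density, around OD600 0.4. Replace spinning with vacuum filtration and three quick washes in prewarmed nitrogen-free medium. Harvest on filters too, straight into liquid nitrogen, which takes a minute or two per culture. Run three batches, each containing every genotype including wild type, and stagger starts by three minutes, with one person filtering and the other fixing cells.

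Collect hourly, fixing an aliquot for flow and DAPI each time. Use S phase and meiosis I timing to choose seven samples per culture, keeping you at 126 libraries. Analyse with batch and stage in the model, but report clock timing too, since alignment can erase a real delay. Rehearse once with wild type, aiming for replicates within an hour.

If you need sharper waves, use G1-arrested pat1-114 homozygous diploids carrying mat-Pc, induced at 34°C. Synchrony is much better, but you must rebuild the strains, and it adds heat stress and bypasses normal entry control. It is the better choice only if your genes act after entry.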